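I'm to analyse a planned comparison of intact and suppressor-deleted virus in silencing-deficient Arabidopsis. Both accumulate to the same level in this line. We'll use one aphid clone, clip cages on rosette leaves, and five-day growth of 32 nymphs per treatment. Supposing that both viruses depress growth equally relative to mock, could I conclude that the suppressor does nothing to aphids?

Most people would worry that the deletion virus is less abundant, but the matched titers dispose of that. What bothers me is judging a deletion by a total that carries no trace of its origin. Take away one cause, and another may deliver the same total. Two proteases clip the surface protein annexin A2 to nearly the same size, so inhibiting either leaves a similar band and makes it seem unimportant.

For me the band is low weight, reachable by deterrence or toxicity, and I'd be underestimating the suppressor. On thin evidence, intact virus deters aphids on normal plants but appears toxic in this background, where the deletion virus deters.

So equal growth wouldn't show an inert gene or a faithful host. I'll request all three treatments in wild-type plants too, with 12-hour electrical penetration graphs from about 15 adults per group. Weighed nymphs, including mocks, should then move to healthy wild types. Reduced ingestion and recovery would indicate deterrence, and normal or greater ingestion without recovery, toxicity. I'll compare each pattern with intact virus in normal plants. If intact virus alone is toxic, and only in the mutant, I'll report a latent suppressor activity that doesn't explain normal infection.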